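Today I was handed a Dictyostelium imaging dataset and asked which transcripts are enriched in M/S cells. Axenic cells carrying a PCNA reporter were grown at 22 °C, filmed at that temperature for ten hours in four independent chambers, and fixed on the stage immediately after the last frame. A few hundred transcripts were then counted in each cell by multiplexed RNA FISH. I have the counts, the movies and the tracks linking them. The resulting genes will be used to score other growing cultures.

Most people would start by comparing the cells seen in mitosis or S phase with those in G2. Is there any reason I shouldn't?

I would hesitate if these were timed samples after cold shock. There, the first division is sharp but gives a poor picture of normal M/S expression, and transcripts run ahead of visible division. Samples around that wave can yield growth genes, so I would set about 5–7 hours against 3 hours.

These cells, however, stayed at 22 °C and cycled on their own schedules. There is no recovery cycle to avoid, and each phase label belongs to the very cell whose RNA was counted, at the moment of fixation. I'll do the direct comparison.

1. I'll discard cells with broken tracks, doubtful outlines or failed hybridization, and drop probes indistinguishable from background.

2. I'll assign phases from the final frames before looking at the RNA. Cells in mitosis or showing the S-phase PCNA pattern go into M/S, and those that have finished replication go into G2. These labels matter most, so I'll inspect uncertain ones by eye.

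3. I'll normalize for cell size, since newborn cells are smaller and would otherwise seem to express less of everything.

4. I'll aggregate by phase within each chamber and test M/S against G2, pairing by chamber. The chambers are my replicates.

5. I'll keep genes higher in M/S at a false discovery rate below 0.05 and use their mean standardized expression as the score.

6. I'll repeat the selection with one chamber held out at a time, and see whether the score separates that chamber's reporter-defined phases.

Some late-G2 cells may score high as they prepare to divide. I can check that against time since birth in the tracks and mention it when I hand over the genes. It gives me no reason to change the comparison.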